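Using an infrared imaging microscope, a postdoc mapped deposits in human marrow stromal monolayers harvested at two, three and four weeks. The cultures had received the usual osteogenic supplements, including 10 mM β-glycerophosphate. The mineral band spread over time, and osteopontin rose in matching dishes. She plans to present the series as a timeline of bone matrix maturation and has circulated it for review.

Her timeline may partly track a changing dose. β-Glycerophosphate yields phosphate at rates that depend on culture age and donor, levels fall with each feed, and osteopontin responds to phosphate. I would repeat the series with 3 mM sodium phosphate (pH 7.4) in its place. Infrared maps can also pass precipitate as bone mineral, so she should acid-extract Tris-saline-washed sister dishes and determine calcium and phosphate by colorimetry. Molar Ca/P substantially under 1.63 flags probable precipitation. Not every lab finds this, so she should test spent medium for stability throughout.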